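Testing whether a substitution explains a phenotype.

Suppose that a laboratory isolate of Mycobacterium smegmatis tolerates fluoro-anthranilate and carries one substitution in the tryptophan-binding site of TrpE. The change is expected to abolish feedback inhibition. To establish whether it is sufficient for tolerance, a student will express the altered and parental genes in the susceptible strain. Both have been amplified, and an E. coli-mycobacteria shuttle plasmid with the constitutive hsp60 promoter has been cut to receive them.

The decisive choice is which organism receives the ligation. For the altered gene, it should be the mycobacterium. Routine passage through DH5α can fail entirely even though the parental gene clones, because hsp60 drives expression there and uncontrolled TrpE probably disturbs chorismate metabolism. Supplying rich medium or cloning TrpE without its partner subunit offers no assurance of safety.

Have electrocompetent M. smegmatis ready, and dephosphorylate the vector to limit background. Exchange the finished ligation into water, electroporate it (0.2 cm gap, 2.5 kV, 25 µF, 1,000 Ω), and plate every recovered cell on selective agar. After three to five days, identify candidates with one vector primer and one insert primer. Verify the promoter and full coding region by digestion and sequencing of PCR products, keeping the plasmid out of E. coli throughout. In medium lacking tryptophan, only the altered gene should increase tolerance relative to empty vector.

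Support for this practice is narrow, and its extension to M. smegmatis is inferred. Small parallel DH5α transformations of both ligations will indicate whether a particular allele is selected against.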